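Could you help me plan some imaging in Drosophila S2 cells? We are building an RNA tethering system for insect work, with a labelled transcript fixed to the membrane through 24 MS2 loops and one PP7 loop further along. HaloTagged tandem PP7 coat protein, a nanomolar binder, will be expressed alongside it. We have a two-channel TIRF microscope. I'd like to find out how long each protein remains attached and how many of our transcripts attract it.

Plan separate recordings for your two questions, and don't choose the frame interval from the affinity. In human U-2 OS cells, this protein stays on one loop of an anchored mRNA for about 3.6 s, so widely spaced frames miss most visits. Fly cells may differ, which makes the pilot your most important step.

1. Prepare your reporter, a version whose loop binds roughly tenfold more weakly, and a version with no PP7 loop.

2. Label sparsely, starting with about 1 nM JFX-646 Halo ligand, and record 100 ms exposures. Check that typical visits span several frames, and shorten the interval if they don't.

3. Segment the protein trace at each RNA into on and off states. Plot the on-times and take their mean, with no long-colocalisation filter. Off-times depend on protein concentration and cannot give affinity by themselves. Dark periods also need not mean an empty loop, because unlabelled protein could be there.

4. Confirm that the RNA is still visible when the protein signal goes. Repeat over an eightfold range of laser power, and then with the weaker loop.

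5. If dwell drops as power rises, reduce the light and quote a lower bound. If it holds steady and the weaker loop shortens it, quote an approximate residence time. Tracking dropouts could still clip some visits.

6. For recruitment, start with 100 nM ligand and take 500 ms protein and 300 ms RNA exposures every 2 s for 5 min, adjusting the interval to your measured dwell. Call an mRNA positive if it colocalises for at least 8 s at least once. Check that threshold against the no-loop construct, which should score near zero.

7. Report the positive fraction as a share of transcripts, since it does not measure time occupied. Expect about half with one loop in U-2 OS cells, but establish your own figure.

Book the fast pilot first, and set the remaining acquisitions from it.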